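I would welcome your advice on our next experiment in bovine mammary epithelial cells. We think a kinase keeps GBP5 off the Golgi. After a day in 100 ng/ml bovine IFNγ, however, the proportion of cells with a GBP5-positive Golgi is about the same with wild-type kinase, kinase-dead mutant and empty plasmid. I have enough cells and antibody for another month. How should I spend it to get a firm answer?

Most people would score more cells and add a blinded observer. That would sharpen the percentage while leaving two weaknesses intact: your cytokine dose may make enough GBP5 to outrun the kinase, and a Golgi can shed much of its GBP5 yet look positive.

Spend the first week diluting IFNγ on empty-plasmid cells. Cover at least a thousandfold range, include untreated wells, and follow both total and Golgi GBP5. There is too little evidence to borrow a dose from another species.

Use the remaining weeks for independent comparisons of the three constructs. Include the weakest dose giving a trustworthy signal, one midway up the curve, and your present dose. Make sure total GBP5 is comparable. Draw regions from a Golgi marker, starting with 20–40 per condition each time, and measure GBP5 above background with an unchanging exposure that clips no pixels.

For every run and dose, take 1 − (wild-type mean / control mean), then estimate confidence intervals across runs. A loss needing kinase activity and weakening with dose points to masking. Unchanged intensity along the whole curve is a convincing no.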